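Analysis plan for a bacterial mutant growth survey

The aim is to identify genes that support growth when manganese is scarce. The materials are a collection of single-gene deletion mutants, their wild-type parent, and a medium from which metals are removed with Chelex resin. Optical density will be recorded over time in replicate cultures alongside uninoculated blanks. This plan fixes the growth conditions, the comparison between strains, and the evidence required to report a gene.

Rationale. We will withhold manganese, iron and zinc together. Restoring everything except manganese risks false negatives, because just 1 µM iron can rescue a sensitive mutant. Many enzymes accept either metal, although that explanation is untested here. The evidence for masking is narrow, so our add-backs will show whether it occurs in this organism.

1. Base. Chelex-treat RPMI containing 1% casamino acids, then add only 1 mM MgCl₂ and 100 µM CaCl₂.

2. Inoculum. Preculture overnight in the base and dilute 1:100.

3. Conditions. Use the base alone, with 1 µM manganese, with 1 µM iron, with 1 µM zinc, and with all three. If space is short, screen the base with and without manganese, then give hits the full panel.

4. Pilot. Run wild type and, ideally, a known sensitive mutant, since wild type alone cannot expose masking. If wild type barely grows, titrate in the smallest supplement allowing measurable growth and verify that the mutant's defect persists.

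5. Scoring. For each condition, calculate R = mutant growth / wild-type growth from blank-corrected optical density before the plateau. Candidates have R below one in the base and closer to one with manganese. Rescue by iron will not disqualify them.

6. Specificity. A defect in a base lacking several metals cannot be assigned to manganese without independent evidence. Test whether removing the manganese importers worsens it, comparing against the importer-deficient parent. This may also expose weak phenotypes. Alternatively, check that calprotectin produces the defect while a variant unable to bind manganese does not.

7. Uptake or demand. Measure cellular manganese and a starvation reporter. Unchanged content with a stronger signal suggests increased demand.

8. Context. Retest hits on different carbon sources and under oxidative stress, since defects can weaken, vanish or reverse.

Conclusions about genes needed specifically while iron is plentiful would call for omitting manganese alone.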